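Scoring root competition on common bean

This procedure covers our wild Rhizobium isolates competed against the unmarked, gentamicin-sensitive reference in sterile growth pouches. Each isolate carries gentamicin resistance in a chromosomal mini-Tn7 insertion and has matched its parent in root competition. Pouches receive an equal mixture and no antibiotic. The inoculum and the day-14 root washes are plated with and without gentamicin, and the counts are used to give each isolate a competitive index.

Selective counts can understate a wild isolate when its resistance sits on a plasmid, since even par-stabilised plasmids may be lost without selection. These markers are in the chromosome and have been validated against the parents, so score the plates directly, with no retention correction.

1. Convert colony numbers to colony-forming units per sample, because the two media may have been counted at different dilutions.
2. Take the gentamicin count as the isolate, and subtract it from the total to obtain the reference. The insertion is stably inherited, so sensitive cells belong to the reference.
3. Divide the isolate's count by the total to obtain p₀ for the inoculum and p for the harvest. Use the measured p₀, because mixtures are seldom exactly equal.
4. Calculate [p/(1−p)]/[p₀/(1−p₀)] for each pouch, as the pouch is the independent replicate.
5. Average the log indices and give a confidence interval, so that gains and declines are weighted symmetrically. Report an index reliably below 1 as poorer root competitiveness under these conditions.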